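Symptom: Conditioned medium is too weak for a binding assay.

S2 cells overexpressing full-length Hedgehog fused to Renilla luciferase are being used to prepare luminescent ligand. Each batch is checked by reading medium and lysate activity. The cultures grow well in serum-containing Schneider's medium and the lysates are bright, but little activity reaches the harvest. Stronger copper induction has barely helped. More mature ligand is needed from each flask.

Likely cause: The cells may lack enough cholesterol to mature the protein. Hedgehog consumes it during self-cleavage, and insect cells must import all their sterol. Serum can support growth yet leave overexpressed precursor uncleaved in the endoplasmic reticulum. Inducing harder then mostly adds precursor.

Remedy: Supplement production cultures with water-dispersible cholesterol, starting at 4 µL of 250× concentrate per mL. Begin five days ahead of induction and replenish it at each feed. Harvest after 36 hours in fresh medium containing the same supplement and 100 µM copper sulfate.

Verification: In small cultures, test 0, 0.5×, 1× and 2× cholesterol. Probe lysates for the signalling domain, and divide the processed band (about 56 kDa) by the sum of that band and the precursor (about 80 kDa). Scale up the lowest well-tolerated dose at which this fraction plateaus. The medium-to-lysate activity ratio should rise with it. Test the carrier alone if available, since cyclodextrin could itself alter release.

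Limits: Expect little gain if cleavage is already complete. Cleavage also does not establish that the ligand is palmitoylated.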